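A flask of 293T producer cells can be switched on simply by replacing its low-dose doxycycline medium with drug-free medium. Adding a rinse tends to make harvests smaller and less consistent, probably in part by unsettling the cells. Barely adherent material may not withstand the procedure meant to put it to work.

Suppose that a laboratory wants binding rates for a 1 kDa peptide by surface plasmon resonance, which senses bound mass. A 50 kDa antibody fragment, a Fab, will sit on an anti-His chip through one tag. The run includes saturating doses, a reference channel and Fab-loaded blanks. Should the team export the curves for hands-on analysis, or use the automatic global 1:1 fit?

This surface also has a tenuous foothold, and any erosion will be folded into its output. The Fab stands in for the cells, and the injection for the rinse. A 1% loss cancels half the peptide's maximum signal, so automatic fitting could make binding seem too brief.

Exporting is safer. Antigen binding itself can apparently free the Fab, which blanks cannot mimic, and unlike the rinse it can't be skipped. If higher doses bring sagging curves or negative tails, unexplained by reference binding, split the analysis. Fit association only before the sag, and fit dissociation to an exponential plus an offset that is allowed below zero.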